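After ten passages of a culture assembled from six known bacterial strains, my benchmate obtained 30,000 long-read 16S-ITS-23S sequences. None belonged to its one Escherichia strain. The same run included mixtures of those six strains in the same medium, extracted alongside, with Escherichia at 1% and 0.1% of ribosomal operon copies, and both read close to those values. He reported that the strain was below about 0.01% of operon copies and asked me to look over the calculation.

His limit stands. When recovery is unmeasured, long amplicons can miss a genus making up a tenth of a community, whatever the depth or detections in other samples. Here, however, known amounts of the very same strain went through the whole workflow and came back in proportion. Relative recovery is therefore about one, and the usual 95% bound applies: 3/30,000, or 0.01%. Performance varies among labs, which makes a local check necessary, and his mixtures supply it. He should report the figure with those controls and recheck if the strains or kit change.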